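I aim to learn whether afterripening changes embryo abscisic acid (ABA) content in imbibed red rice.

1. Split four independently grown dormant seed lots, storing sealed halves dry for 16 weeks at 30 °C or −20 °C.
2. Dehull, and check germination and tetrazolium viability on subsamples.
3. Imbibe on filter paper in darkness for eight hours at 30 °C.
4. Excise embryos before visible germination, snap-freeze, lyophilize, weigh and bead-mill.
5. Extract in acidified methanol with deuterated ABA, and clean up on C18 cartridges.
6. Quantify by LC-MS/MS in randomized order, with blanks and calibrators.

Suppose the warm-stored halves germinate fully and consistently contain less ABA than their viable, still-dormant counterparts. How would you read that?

Using frozen seed as a dormant reference assumes that the seed tolerates both drying and cold. Rice does, and dry storage at −20 °C should largely arrest afterripening without acting as moist chilling. Dehulling releases dormancy in some cultivated rice, but red rice commonly remains dormant with its pericarp and seed coat intact. Here the germination and tetrazolium checks follow dehulling, so they establish that the comparison is between living dormant and nondormant grains.

Developmental stage could mislead if seedlings were compared with ungerminated seeds, but sampling at eight hours, before visible germination, avoids that. The afterripened embryos may already be metabolically further along, although that is part of the effect being examined. Lyophilization removes differences in water content from the denominator, and dry mass is unlikely to change much so early. Deterioration during warm storage is a poor explanation when those seeds germinate fully.

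Red rice also carries pericarp proanthocyanidins that white rice largely lacks, and these could interfere with an immunoassay or suppress ionization. Embryo excision and C18 cleanup reduce the interfering material, tandem mass spectrometry provides selectivity, and deuterated ABA corrects for recovery losses and remaining suppression. Some ABA could leak into the filter paper, but with identical imbibition conditions, greater leakage would be one route to a real fall in embryo content.

The result can therefore be read, with fairly high confidence, as showing that dry afterripening lowers embryo ABA content measured after eight hours of imbibition, relative to dormant seed from the same lots. It would not establish whether the difference arose during storage or imbibition, or whether it caused the loss of dormancy, but the stated question requires neither. The risk of an artefact appears low, and the work should go ahead as planned.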